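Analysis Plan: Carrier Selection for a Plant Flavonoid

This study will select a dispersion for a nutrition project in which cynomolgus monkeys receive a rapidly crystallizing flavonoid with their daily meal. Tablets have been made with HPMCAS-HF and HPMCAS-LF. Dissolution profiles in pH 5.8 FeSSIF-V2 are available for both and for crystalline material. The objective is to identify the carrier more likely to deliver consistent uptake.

Ranking will use performance across pH 5.0, 5.5, 5.8 and 6.0, covering the reported fed intestinal range, because HF may pass at 5.8 yet remain undissolved below it. All three materials will undergo triplicate five-hour runs at 75 rpm, loaded to at least twice crystalline solubility. The endpoint will be concentration divided by that medium's crystalline solubility. Values near or below 1 at pH 5.0–5.5, with crystals detected by diffraction and a pH-insensitive control, will mark a carrier as risking diminished, substantially delayed uptake. As this criterion has little validation, fed plasma sampling through 48 hours will check the selection.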